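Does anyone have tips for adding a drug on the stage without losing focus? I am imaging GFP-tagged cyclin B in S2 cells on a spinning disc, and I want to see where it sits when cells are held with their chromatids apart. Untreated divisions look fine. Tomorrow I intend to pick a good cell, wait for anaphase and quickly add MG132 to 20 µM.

The detail that matters is that these are S2 cells, in which MG132 needs roughly 30–60 minutes to take hold. Yours would destroy its cyclin B and exit. Adding at onset, or a minute or two earlier, is timing for human U2OS and RPE1 cells.

Save lots of metaphase positions, add the drug straight away, refocus and cycle through them for two hours. Use cells that separate 30–60 minutes after dosing. Earlier ones generally escape, and the remainder mostly stay in metaphase. Those boundaries are thinly supported, so note tomorrow which onset times actually give arrest.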